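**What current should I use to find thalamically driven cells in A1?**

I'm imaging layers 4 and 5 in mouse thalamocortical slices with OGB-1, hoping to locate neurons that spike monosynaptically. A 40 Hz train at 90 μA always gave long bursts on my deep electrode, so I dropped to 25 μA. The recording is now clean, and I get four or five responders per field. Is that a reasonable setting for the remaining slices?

Those bursts (UP states) often have a lower threshold than short-latency spikes, so dropping to 25 μA probably removed direct responders as well. The evidence is modest, so compare both thresholds yourself.

Go back to 90 μA and wash in high-divalent ACSF, using 4 mM CaCl₂ and 4.2 mM MgCl₂ with no sulfate or phosphate. Map there, provided the bursts stop and the early field potential keeps its size. If they continue, step down until you have a current that dependably triggers them in your normal bath but fails to in the new one.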